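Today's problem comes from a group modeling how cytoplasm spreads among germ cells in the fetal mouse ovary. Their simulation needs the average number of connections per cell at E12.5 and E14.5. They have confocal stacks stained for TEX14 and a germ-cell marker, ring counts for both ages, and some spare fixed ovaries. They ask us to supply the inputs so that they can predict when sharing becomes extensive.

Before we hand over any numbers, ask when a bridge becomes visible in those stacks. TEX14 builds up after the bridge has formed. Expect it on only about half of bridges at E12.5, but on about nine in ten at E14.5. Feed those counts into the model, and connections will nearly double even if the cells gained none. Your predicted onset of sharing could simply be the arrival of a protein.

So we stain the spare ovaries for RacGAP, TEX14 and germ cells. With TEX14 hidden, we count RacGAP rings or bars that join two germ cells in three dimensions, excluding stray midbody remnants. Call that B, and call the germ cells in that volume N. Every bridge has two ends, so the model gets 2B/N.

Only then do we reveal TEX14 and record the labeled fraction, patches included, as maturity. Could you just divide by my percentages? The evidence for them is limited, so measure your own. And tell the modelers that staining cannot prove a young ring is open. That remains an assumption they should vary.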